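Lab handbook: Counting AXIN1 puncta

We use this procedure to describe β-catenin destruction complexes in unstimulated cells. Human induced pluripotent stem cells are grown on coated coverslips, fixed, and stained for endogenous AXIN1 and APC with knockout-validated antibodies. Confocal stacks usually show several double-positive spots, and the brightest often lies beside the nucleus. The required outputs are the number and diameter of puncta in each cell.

1. Check the cell line. In HEK293 derivatives, adenoviral E1B-55k gathers endogenous AXIN1 and APC into a perinuclear aggregate. Reports vary between labs, so check those lines by co-staining. These stem cells lack E1B-55k, so proceed normally.
2. Segment both channels in three dimensions, using negative controls to set thresholds that exclude background.
3. Count all double-positive puncta, including perinuclear ones, because position alone does not establish an artifact.
4. Report counts and diameters per cell, flagging spots at the resolution limit because their true size is unknown.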